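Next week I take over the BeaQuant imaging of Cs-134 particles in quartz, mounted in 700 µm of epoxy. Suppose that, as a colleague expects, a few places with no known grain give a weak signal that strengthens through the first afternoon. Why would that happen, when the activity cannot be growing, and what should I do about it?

That behaviour fits surface air pockets. In epoxy this thick they produce weak, erratic hotspots whose counts, on average, grow for roughly 4–10 hours before settling. Cs-134 particles count steadily over a few days, and signals from dust or electronics die away.

As for why, charge may be accumulating in the pockets, but that explanation is unproven. The entire section could be charging instead. The difference matters to me because, in that case, real grains might drift upward as well, and I could discard them by mistake.

I don't need the mechanism to act. Below roughly 100 µm, pockets give almost no false spots, so I'll polish down every mount I can.

For any that must stay thick, I'll record at least a day, keep the opening hours, and plot each spot's share of its counts across 25 equal intervals. Alongside will go bright and faint confirmed particles, pockets remote from particles, and an intact blank, all from that acquisition. I'll drop a climbing spot as a probable artifact only if the pockets climb while the particles and blank hold level.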